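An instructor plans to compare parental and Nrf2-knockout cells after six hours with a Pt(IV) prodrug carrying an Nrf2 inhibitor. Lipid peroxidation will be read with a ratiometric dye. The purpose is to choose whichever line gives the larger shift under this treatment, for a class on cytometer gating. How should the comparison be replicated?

Uneven dye loading matters little, because the ratio largely cancels it. Notice, however, that the deleted gene influences the reactions that activate the drug. In such designs, a missing response may reflect either a missing target or undelivered payload. Nrf2 loss might slow Pt(IV) reduction, although reports conflict, so a claim about mechanism must be checked with free cisplatin and measurements of uptake and release.

The instructor makes no such claim. Activation may well be slower in the knockout, but a small shift is equally unhelpful to the class whatever its cause, so the choice cannot change.

Ordinary replication will do. Run vehicle and prodrug on both lines on three separate days, at the dose and timing intended for the class. Count each day as one replicate, and choose the line with the consistently larger shift.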